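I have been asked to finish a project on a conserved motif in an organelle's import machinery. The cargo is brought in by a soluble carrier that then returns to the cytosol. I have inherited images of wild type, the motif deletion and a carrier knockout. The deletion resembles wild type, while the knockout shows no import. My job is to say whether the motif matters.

The knockout tells me that cells need some carrier, but not how much they have to spare. A surplus could be covering for my mutant. I will turn carrier expression down, trying roughly tenfold and easing off if wild type stops importing. With levels matched on a blot, I will compare organelle-to-cytosol ratios again, looking for a gap that spares carrier-independent cargo. I will also check whether carrier piles up in the mutant's organelle pellet at native expression, which would suggest trapping. For now, I cannot call the motif dispensable.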